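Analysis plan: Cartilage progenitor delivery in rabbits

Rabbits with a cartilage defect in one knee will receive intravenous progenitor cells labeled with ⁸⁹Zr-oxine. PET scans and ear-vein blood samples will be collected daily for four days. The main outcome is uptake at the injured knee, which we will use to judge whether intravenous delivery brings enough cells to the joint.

We will base this outcome on rabbits receiving deferoxamine. Zirconium freed by cell death collects in bone and could mimic delivery, and control animals would merely reveal that. Chelation promotes its excretion, apparently without unloading living cells.

Intramuscular dosing will begin 30 minutes before the cells and recur three times daily until the final scan, since deposited metal is difficult to retrieve. The mouse dose of 50 mg/kg is unvalidated here, so a pilot will establish a tolerated rabbit dose and check cellular label retention. An unchelated arm will estimate the background removed.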